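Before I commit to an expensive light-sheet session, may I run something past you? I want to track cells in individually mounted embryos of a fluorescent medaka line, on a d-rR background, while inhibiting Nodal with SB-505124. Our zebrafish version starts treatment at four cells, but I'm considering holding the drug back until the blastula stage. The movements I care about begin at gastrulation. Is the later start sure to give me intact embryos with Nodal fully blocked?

No, although it is the right starting choice. With the zebrafish timing, medaka can disintegrate, and changing the microscope gives you no reason to discount that. The effect is known only from scant evidence in Cab embryos, so regard it as a risk for your line. Its cause hasn't been identified, and tolerated doses may vary by strain, which means waiting cannot guarantee survival. Nor should you assume a complete block, and any signaling before the drug arrives goes untouched.

Rehearse with a few siblings before the session. Raise them at 28 °C, mount them as you will for imaging, and give either 7.5 µM SB-505124 or matched solvent at stage 11. At 45 hours after fertilization, check survival and look for absent somites, severe central nervous system defects and frequent cyclopia. If the controls die, sort out the solvent or mounting. If only treated embryos die, try less drug. If they stay intact and show those defects, book the session with the blastula start and describe the embryos as Nodal-inhibited.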